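A hasty reader, finding no peak in two antibody-based maps of DNA binding, concludes that a transcription factor is absent from a promoter. Yet both maps can miss the same occupied sites near transcription starts, possibly because proteins assembled there hinder capture.

Repeated success on simulated dye mixtures is equally deceptive. A network trained and tested on added-up pure signals can badly misread real samples, probably because it leans on small spectral differences that real mixing alters. Neither confirmation was free to fail differently from the original.

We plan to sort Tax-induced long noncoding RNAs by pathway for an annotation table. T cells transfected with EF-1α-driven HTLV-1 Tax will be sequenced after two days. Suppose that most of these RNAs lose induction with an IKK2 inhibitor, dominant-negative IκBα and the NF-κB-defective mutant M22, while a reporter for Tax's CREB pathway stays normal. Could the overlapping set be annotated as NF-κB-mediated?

Taking an overlap removes only the errors that tests do not share. Antibody capture unites the maps, summed signals unite the simulations, and pathway shutdown unites these lists. If shutdown also removes Tax, targets of other pathways can enter every list and inflate the NF-κB class.

In T cells, NF-κB activity can indeed prolong the life of Tax protein, so all three treatments may deplete it without much affecting its promoter or mRNA. A CREB reporter can stay normal despite that loss. Since results conflict across laboratories, check by quantitative blotting of the sequenced cultures.

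If Tax is reduced, sequence an uninhibited wild-type titration at fixed total DNA, and plot each RNA against Tax protein. Do not simply divide by Tax abundance, as responses may be nonlinear. Annotate RNAs lying well below their curves as NF-κB-dependent, and leave the others unresolved.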